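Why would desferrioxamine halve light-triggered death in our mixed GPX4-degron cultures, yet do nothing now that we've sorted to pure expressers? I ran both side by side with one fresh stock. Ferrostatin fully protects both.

My best bet is that desferrioxamine was saving the non-expressing neighbours, and you've now sorted them out. It crosses membranes poorly, so it can block spread between adjacent cells, which seems to need extracellular iron, while expressers probably die using iron inside them. Ferrostatin stops the lipid radical chain in both, and your side-by-side comparison clears the stock.

This split may not hold in every system, so check yours. The quickest test is to rescore any mixed-culture images, splitting death by the construct's fluorescent tag. Assign cells before illumination, because degradation and rupture can erase the signal. If protection falls mostly on non-expressers, you have your answer. Otherwise, remix sorted cells with dye-labelled parental cells at the original ratio, plated both densely and sparsely. Rescue should return mainly where cells touch.

If expressers were protected in the mixture too, sorting probably enriched bright cells that lose GPX4 faster and overwhelm the chelator. Reduce the light until about half die, or sort a dimmer gate, and take a time course, since an endpoint can hide a delay.

Even hours of desferrioxamine preloading may not protect expressers. Before calling their death iron independent, try a membrane-permeable chelator, such as 100 µM 2,2′-bipyridyl, with 100 to 200 µM deferiprone as a fallback. Start 30 to 60 minutes before illumination and keep it present, with a matching dark control for toxicity. Rescue supports iron dependence, provided GPX4 is still degraded.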